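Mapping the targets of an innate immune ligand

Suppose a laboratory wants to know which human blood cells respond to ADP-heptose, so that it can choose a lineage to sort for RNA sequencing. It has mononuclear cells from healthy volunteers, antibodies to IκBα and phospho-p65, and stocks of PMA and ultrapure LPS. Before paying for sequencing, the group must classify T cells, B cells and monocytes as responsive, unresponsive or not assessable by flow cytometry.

Most people would first run PMA as a universal control, expecting strong monocyte activation and excusing a partial T cell response because ionomycin was omitted. Both expectations mislead. Although T cells normally need both drugs for cytokine production, PMA alone triggers early NF-κB signaling in essentially all of them, and in B cells too. Monocytes show no robust shift. The intuitive criteria could therefore accept a defective run and reject a sound one.

Begin by resting the cells overnight. For every donor, prepare tubes containing vehicle, 50 nM PMA, 100 ng/mL ultrapure LPS and the test ligand. Incubate for 30 minutes in a 37°C water bath. Add ten volumes of fixative for 10 minutes at 37°C, permeabilize in methanol-based buffer on ice for 30 minutes, then block and stain.

Identify T cells with CD3 and B cells with CD20, and approximate monocytes as HLA-DR-positive cells lacking both. Compare each lineage with its own vehicle sample, looking for falling IκBα together with rising phospho-p65. Establish shift sizes in a pilot, because uniformly responding cells may overlap the control.

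Next comes the decisive check. Require the entire T and B populations to move with PMA, and monocytes to move with LPS, which should leave lymphocytes unchanged. If many T cells remain behind, mark that lineage as not assessable and examine the reagent, temperature and fixation. Interpret the ligand only in lineages that pass.

Before assigning a negative, repeat after 16 hours with 1,000 U/mL IFN-γ, including a priming-only tube. Many B cells respond to ADP-heptose unprimed, whereas T cells and monocytes largely need priming. Confirm monocyte responses by cytokine secretion, since IFN-γ itself raises CD69.

The control patterns have limited support across donors and conditions. Verify them in fresh cells, and do not assume that monocytes ignore PMA at other times.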